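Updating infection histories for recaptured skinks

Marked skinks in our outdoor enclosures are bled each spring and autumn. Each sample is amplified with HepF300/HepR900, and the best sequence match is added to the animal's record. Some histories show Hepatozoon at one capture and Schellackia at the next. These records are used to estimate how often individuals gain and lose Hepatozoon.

The natural first move is to log that switch as Hepatozoon clearance. Follow these steps instead.

1. Mark Hepatozoon undetermined at every Schellackia capture, because these primers favor eimeriorinids and can hide continuing infection behind a clean trace.

2. Retest that sample by hemogregarine-specific PCR or melt-curve qPCR, because repeating the original reaction repeats its bias.

3. Accept smear gamonts as hemogregarine-positive, but require a negative molecular retest for "not detected," because microscopy misses light infections.

4. Include known mixtures as controls, because evidence for the bias is sparse.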